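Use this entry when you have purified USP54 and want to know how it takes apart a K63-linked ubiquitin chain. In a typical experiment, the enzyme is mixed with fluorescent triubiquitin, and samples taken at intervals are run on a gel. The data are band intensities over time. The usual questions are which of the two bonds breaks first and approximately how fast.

Each fluorescent band is a chain or fragment that still holds the labeled end, so its size locates the cut. Its rate of appearance is trustworthy only if the dye leaves the enzyme unaffected, which makes steps 1 and 4 the most important.

1. **Choose TAMRA–maleimide, even if FlAsH chains are on hand.** FlAsH impairs USP54 and makes cleavage read low. Binding to the enzyme's thiols is a plausible but unproven cause, and desalting may not cure it. With other deubiquitinases, test FlAsH before relying on it.

2. **Put one cysteine at the proximal end.** Substitute a short cysteine-bearing tail for the acceptor ubiquitin's final glycine, so it can sit nowhere else. Incubate 1.8 mM acceptor and 180 µM K63 diubiquitin with E1, UBE2N/UBE2V1 and Mg-ATP at 37 °C until the dimer is exhausted. Collect the trimer by cation exchange.

3. **Label and purify.** React with 1.1 equivalents of dye for one hour in room-temperature PBS, with 1 mM TCEP keeping the cysteine reduced. Add 5 mM DTT to consume spare maleimide, and follow with dialysis and size exclusion.

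4. **Let unlabeled chains set the enzyme concentration.** Optimizing on labeled material would bury any inhibition. Compare the two substrates by Coomassie under the same conditions. If labeling slows cleavage, examine the tag alone and free dye alone to learn why.

5. **Follow the digest for 1 to 60 minutes.** Begin with 300 nM USP54, 3 µM chains and 5 mM DTT in PBS at room temperature. Scan 4–12% Bis-Tris gels before Coomassie staining, which can quench fluorescence.

6. **Read the earliest products, since later cuts blur the order.** A glowing monomer with a dark dimer, as expected for USP54, marks the proximal bond. A glowing dimer marks the distal bond.

7. **Fit the remaining trimer fraction to exp(−k_obs·t).** Call the rate apparent, because it depends on the concentrations chosen.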